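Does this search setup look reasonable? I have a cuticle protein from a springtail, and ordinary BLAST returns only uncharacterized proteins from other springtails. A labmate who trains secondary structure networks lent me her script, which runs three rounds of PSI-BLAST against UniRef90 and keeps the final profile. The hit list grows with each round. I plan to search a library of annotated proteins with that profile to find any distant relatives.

Best answer: Yes, keep the final profile. Later rounds can be a drawback when a profile feeds per-residue secondary structure prediction, probably because distant relatives differ locally from the query. For that job, stacking the profiles from rounds 1 and 2 can work better, although labs report mixed results and your labmate should check on her validation chains.

You are looking for distant relatives, so the broader profile is what you need. Run your three rounds, search the annotated library, and inspect the alignments as usual to make sure unrelated sequences have not crept in.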